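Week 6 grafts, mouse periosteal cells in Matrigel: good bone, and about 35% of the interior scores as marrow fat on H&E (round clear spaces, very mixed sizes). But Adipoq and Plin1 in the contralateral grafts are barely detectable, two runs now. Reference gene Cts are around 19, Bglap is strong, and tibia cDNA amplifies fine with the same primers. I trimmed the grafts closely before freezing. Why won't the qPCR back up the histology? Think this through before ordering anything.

My best bet is that the qPCR is right and most of those spaces aren't fat. Matrigel grafts can contain round holes that resemble adipocytes on H&E even at six to eight weeks. They are probably pockets of leftover gel, which can look as empty as a fat cell whose lipid was lost in processing. Your controls argue against an assay failure, and that much fat should give plenty of Adipoq.

I'd check in this order:

1. Reexamine the H&E at 40x. Adipocytes have a thin cytoplasmic rim and sometimes a flattened nucleus, but H&E alone can't settle it. Endothelium or red cells suggest sinusoids.
2. Stain spare sections for perilipin 1 alongside identically processed tibia or fat pad. Back it up with Oil Red O if you have frozen sections, since paraffin processing removes lipid. Rescore using only spaces with perilipin-positive rings.
3. If they are adipocytes, check their position. Fat outside the bony shell may be host tissue that you trimmed from the qPCR samples.
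4. If the fat really is internal, suspect sampling. The two sides may differ, or incomplete homogenization may have missed the core. Next time, halve each graft for histology and RNA, pulverize the RNA half frozen, and remove the lipid layer before adding chloroform.

If the spaces are negative and the control stains, report them as non-adipocytic spaces, probably residual matrix, since the stains don't identify gel itself. Next time, reserve tissue for frozen sections, mix the Matrigel on ice without introducing bubbles and include a cell-free graft for comparison. I wouldn't order primers or run a third plate.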